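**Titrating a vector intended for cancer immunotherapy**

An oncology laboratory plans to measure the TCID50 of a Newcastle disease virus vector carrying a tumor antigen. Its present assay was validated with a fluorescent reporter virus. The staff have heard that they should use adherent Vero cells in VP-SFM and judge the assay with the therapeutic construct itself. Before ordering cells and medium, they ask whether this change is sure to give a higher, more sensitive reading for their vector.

A higher reading is not assured, but Vero in VP-SFM is the right default. Spike-expressing LaSota reads lower on HEK293 in DMEM than on Vero in VP-SFM, although a GFP vector gives similar titers on both by day 7. Validation with a reporter alone is therefore unsafe. The gap is established for that one spike vector, so neither a gap nor agreement should be assumed for a tumor antigen insert.

An endpoint titer depends on infecting the cells and on recognizing the infected wells. A reporter that causes obvious damage can meet both requirements in a setup where another construct does not. Only the therapeutic construct can show how well an assay measures it.

The procedure on Vero is as follows.

1. Seed a 96-well plate with 15,000 cells per well in 100 µL serum-free VP-SFM containing 4 mM GlutaMAX.
2. On the following day, replace the medium with 100 µL containing 1 µg/mL trypsin and serially diluted vector. Dilute 1:10, or 1:5 for weak stocks, and include uninfected wells.
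3. Keep the plate at 37 °C in 5% CO2.
4. Examine it on days 4 and 7 for rounding, aggregates and disruption of the monolayer.
5. Calculate the Spearman–Kärber endpoint. Begin with the log10 reciprocal of the last fully positive dilution, subtract half the log10 dilution step, and add that step multiplied by the sum of positive fractions from that dilution onward. Add 1 to obtain log10 TCID50/mL.

A coefficient of variation of about 35% is normal, so a single pair of plates is a poor basis for comparing assays. Keeping the present assay requires titrating one stock of the tumor antigen vector in triplicate in both setups and finding that the titers agree. The laboratory should order the Vero cells and VP-SFM and make them its routine assay, retaining the old one as an alternative only if it passes that comparison.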